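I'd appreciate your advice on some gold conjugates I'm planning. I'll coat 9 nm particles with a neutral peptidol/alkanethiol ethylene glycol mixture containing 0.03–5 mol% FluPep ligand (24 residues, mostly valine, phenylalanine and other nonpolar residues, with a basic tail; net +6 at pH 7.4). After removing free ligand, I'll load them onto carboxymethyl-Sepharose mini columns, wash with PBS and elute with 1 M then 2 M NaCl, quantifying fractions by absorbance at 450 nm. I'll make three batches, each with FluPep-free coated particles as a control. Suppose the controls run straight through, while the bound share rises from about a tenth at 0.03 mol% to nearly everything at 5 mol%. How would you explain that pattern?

The natural reading is that FluPep gives otherwise neutral particles a positive charge, which holds them on the negatively charged carboxymethyl groups. As its share of the coating rises, more particles carry at least one copy and are retained.

The numbers fit. A 9 nm particle has room for roughly a thousand ligands, so 0.03 mol% would average about 0.3 peptides per particle if incorporation matched the mixture. Random insertion would then leave about a quarter carrying any. Your tenth is of the same order and, if one peptide suffices for binding, implies an average near 0.1, with most bound particles carrying a single copy. At 5 mol%, particles should carry tens of copies, leaving almost none without.

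Could such a nonpolar peptide instead make particles stick hydrophobically, or clump and lodge in the bed? Sepharose is very hydrophilic, and at least 95% of the coating mixture is the stabilising matrix, so neither is a likely main cause. Your elution also distinguishes them, since high salt releases electrostatically bound particles but would tend to strengthen hydrophobic sticking. The controls running through show that the gold and base coating are not responsible.

The charge explanation holds. Your pattern reflects increasing FluPep incorporation, and the bound share estimates the fraction of particles that are functionalised. It levels off once nearly all carry the peptide, even though the number of copies per particle can keep rising.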